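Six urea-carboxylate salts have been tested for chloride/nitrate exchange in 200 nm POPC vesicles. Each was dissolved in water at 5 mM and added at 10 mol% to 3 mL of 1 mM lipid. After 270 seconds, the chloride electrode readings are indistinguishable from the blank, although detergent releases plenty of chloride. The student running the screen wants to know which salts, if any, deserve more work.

Most people would add more aqueous stock, but these self-associating salts can fail from water yet transport from DMSO.

1. Remake them at 5 mM in neat DMSO and add 60 µL directly, preserving the dose.
2. Increase the volume before rejecting any, with matched DMSO blanks to expose leakage.
3. Compare solvents on one vesicle batch, because reports conflict. In pH-gradient assays, 95:5 water/ethanol sometimes equals DMSO, and the discrepancy remains unexplained.
4. Report stock solvent and concentration, since either may affect potency.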